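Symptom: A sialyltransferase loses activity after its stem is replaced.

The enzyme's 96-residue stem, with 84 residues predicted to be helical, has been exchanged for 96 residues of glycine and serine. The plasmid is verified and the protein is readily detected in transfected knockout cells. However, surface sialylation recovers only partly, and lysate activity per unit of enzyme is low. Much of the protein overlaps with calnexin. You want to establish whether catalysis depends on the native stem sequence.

Equal residue counts do not give equal geometry. Each helical residue advances about 1.5 Å, whereas a flexible residue can reach about 3.5 Å. Your replacement may therefore be too long, and one half its size may work. Overlap with calnexin suggests a folding or trafficking problem that another length might fix.

1. Estimate an intermediate as (1.5 × helical residues ÷ 3.5) + nonhelical residues, which gives 48 here. Treat this as an unvalidated starting point, since flexible chains coil.
2. Express linkers of 4, 48 and 96 residues beside wild type. Do not skip the middle one, because both extremes can fail.
3. Repeat the surface assay and imaging, adding a Golgi marker. Divide lysate activity by all enzyme forms likely to retain the entire catalytic domain.
4. Judge the sequence by whichever replacement works best. A single complete rescue shows that activity does not require it in this system.
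5. If nothing rescues, try lengths on either side of the best linker, and cross-check with single-helix deletions and a soluble stemless form.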